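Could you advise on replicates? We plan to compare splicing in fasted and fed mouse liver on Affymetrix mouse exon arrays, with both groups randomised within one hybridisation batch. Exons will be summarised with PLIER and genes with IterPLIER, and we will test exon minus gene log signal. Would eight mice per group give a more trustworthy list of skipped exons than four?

Batch effects are the usual worry, but your single randomised run takes care of them. I am more concerned that you correct one measurement with another obtained in a different way. Such a correction works only if the reference moves exactly as assumed, and any extra movement gets credited to the thing being studied.

Immunologists meet this when they degrade a protein and measure display of its fragment, relative to the surface molecule carrying it. The carrier can rise too, probably because fragments were in short supply, so the ratio understates the gain.

Your reference is the gene estimate, and fasting changes many liver genes. On human arrays, IterPLIER gene changes tend to exceed PLIER exon changes, so exons look skipped in induced genes and included in repressed ones. I suspect the same in mouse. If so, extra animals would only make false calls more significant.

Settle the summarisation before the sample size. Take existing mouse liver arrays, use RMA for both exons and genes, and plot the splicing index against log gene fold change. The correlation should be near zero. Run your original pipeline alongside it, where a clearly negative slope would support my suspicion. Then use the variance of the RMA indices to choose your group size, and reserve RNA for confirming candidates by RT-PCR.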